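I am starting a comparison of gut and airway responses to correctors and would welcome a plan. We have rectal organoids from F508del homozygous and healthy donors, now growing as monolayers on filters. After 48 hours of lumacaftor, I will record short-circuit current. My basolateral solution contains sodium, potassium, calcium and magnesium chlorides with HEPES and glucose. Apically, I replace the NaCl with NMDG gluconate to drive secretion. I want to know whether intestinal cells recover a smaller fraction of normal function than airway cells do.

Make two changes together: add phosphate and restore apical sodium. In airway cells, lumacaftor-rescued current is roughly two to three times larger with phosphate, but only with apical sodium present. Wild-type current does not share that dependence on phosphate, so normalizing cannot remove it, and a buffer difference could pass for a tissue difference.

Replace NMDG gluconate with sodium gluconate. Give both baths 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄, lowering KCl by 4.9 mM. Keep calcium out of the phosphate stock, titrate the finished solutions to pH 7.4 at 37°C, and make sure they stay clear.

Record both tissues in these solutions with amiloride present, including corrected, vehicle and healthy filters. After stimulation, measure the current blocked by CFTRinh-172. Divide the corrected and vehicle values by that tissue's healthy value and multiply by 100.

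Whether intestinal cells respond to phosphate is unestablished. Run extra corrected and healthy filters without it, keeping potassium, chloride and pH equal, and calculate I(with)/I(without) for each. Use that to judge the effect, and do not borrow the airway factor.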